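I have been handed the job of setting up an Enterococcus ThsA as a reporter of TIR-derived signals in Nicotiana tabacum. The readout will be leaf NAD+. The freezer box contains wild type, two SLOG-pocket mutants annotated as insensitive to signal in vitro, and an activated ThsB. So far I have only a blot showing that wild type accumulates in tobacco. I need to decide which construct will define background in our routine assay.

I am tempted to pick a pocket mutant, but losing the response in a tube does not establish its resting activity in a leaf. The SLOG domain may also keep the NADase off. Pocket mutants of Bacillus cereus ThsA can be autoactive and lethal in N. benthamiana. That is narrow evidence, and mine may behave differently, so I will treat both as possible gain-of-function alleles until tested in tobacco.

1. My priority is each mutant alone against wild type alone. Beside them I need empty vector, constitutively active SARM1 and a catalytic mutant, which I will make at the position matching B. cereus N112A. I will use an eds1 line if available, to keep plant TIR signaling from confusing the death scores.

2. I will repeat the panel with activated ThsB and with its catalytic-glutamate mutant.

3. I will begin at OD600 0.4 per strain, topping up to 0.8 with empty vector. If the producer alone lowers NAD+ or kills, I will dilute it until it does neither, below 0.01 if necessary.

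4. I will sample NAD+ and protein around 40 hours, track ion leakage from day three, and score death on days five to six, adjusting if tobacco needs it. Green tissue can hide partial depletion.

5. At similar protein levels, I will call a mutant autoactive if it depletes more than wild type without a producer. It earns the label signal-blind only if its basal activity is not raised and it ignores a producer that stimulates wild type. Readings near the assay floor mean repeating at lower expression.

6. I will add the catalytic mutation to any autoactive allele, expecting depletion and death to disappear. Assaying purified protein with and without leaf extract could help distinguish lost restraint from heightened sensitivity to plant metabolites.

For routine work, wild type plus dead producer will define the signal-free background, and the catalytic mutant will define zero ThsA activity.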